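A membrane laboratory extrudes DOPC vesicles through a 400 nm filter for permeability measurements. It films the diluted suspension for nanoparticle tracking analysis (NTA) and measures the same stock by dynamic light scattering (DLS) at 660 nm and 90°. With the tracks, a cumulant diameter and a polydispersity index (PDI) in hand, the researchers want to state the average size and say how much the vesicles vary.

Both signals arise from Brownian motion, but NTA records individual tracks while DLS pools scattered light. A thin shell of diameter d contributes intensity

w(d) = d⁴[sin(qd/2)/(qd/2)]² ∝ d²sin²(qd/2).

Here the scattering vector q is about 0.018 nm⁻¹, so w crests near 225 nm and reaches zero at 2π/q, about 350 nm. Multiplying NTA counts by w therefore discounts both flanks and recovers no undetected vesicles. This probably explains why conversion typically puts relative variance around 40% below PDI, suggesting false uniformity without reconciling the means.

The comparison should consequently use unconverted counts. Because finite tracks add noise, estimate these by iterative maximum likelihood from a uniform start, until chi-squared between observed and predicted mean squared displacement histograms moves by under 1%. Then

pᵢ = Nᵢ/ΣNᵢ, m = Σpᵢdᵢ, and RV = Σpᵢ(dᵢ − m)²/m².

Set m against the cumulant diameter, allowing it to be 25–40% lower if PDI nears 0.3. Judge spread from RV alongside PDI. Their usual agreement, within about 0.05, does not follow from theory, so confirm it on your own preparations.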